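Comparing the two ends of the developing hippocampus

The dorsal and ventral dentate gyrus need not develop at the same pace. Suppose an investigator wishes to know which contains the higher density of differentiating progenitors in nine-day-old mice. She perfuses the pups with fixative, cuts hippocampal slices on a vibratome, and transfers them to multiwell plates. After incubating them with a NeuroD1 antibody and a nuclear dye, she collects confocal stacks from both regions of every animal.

Whether a marker can be trusted depends on the preparation in which it is measured. When postnatal slices are kept alive for days, NeuroD1 mRNA in whole-slice extracts can stay close to its initial amount even as most granule cell production ceases. Untreated cultures of that kind are better followed with DCX and Hes5 transcripts. Here, however, the cells were fixed inside the animal before any slice was cut. The staining shows their state in vivo, where NeuroD1 does mark differentiating progenitors, and conventional counting is appropriate.

The investigator should sample sections at regular intervals from a random start and outline the dentate gyrus by consistent anatomical rules. She then applies one threshold for positive staining, counts each labeled nucleus once within the stack, and divides the count by the volume sampled. Each mouse contributes one dorsal and one ventral density, and these are compared with a paired test. A higher density of NeuroD1-positive nuclei can be read in the usual way, as a denser population of differentiating cells at that age.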